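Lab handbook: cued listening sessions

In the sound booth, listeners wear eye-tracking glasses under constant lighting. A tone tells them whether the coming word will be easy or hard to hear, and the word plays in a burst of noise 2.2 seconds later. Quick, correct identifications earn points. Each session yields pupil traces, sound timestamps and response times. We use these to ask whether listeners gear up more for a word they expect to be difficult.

1. Score how fast the pupil widens. Listeners can put off preparing until the word is nearly due, leaving the sluggish pupil little time to grow. Average size relative to a pre-tone baseline may then show nothing.
2. Pool the cleaned traces and start your window at their final rise, usually about 700 ms before the word. Settle this before separating conditions, so the result cannot steer your choice.
3. Stop 300 ms after word onset. Processing the word takes roughly 400 ms to affect the pupil, so these samples mostly reflect preparation.
4. Fit pupil size = a + b × time in seconds by least squares to each listener's easy and hard averages. Compare b between conditions, since a steeper rise suggests more preparation. Subtracting a baseline leaves b unchanged.
5. Inspect the fits for curvature and try slightly different endpoints. The timings rest on little evidence, so the effect should keep its direction before you trust it.
6. Report average size as well, because some tasks do produce early size differences.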